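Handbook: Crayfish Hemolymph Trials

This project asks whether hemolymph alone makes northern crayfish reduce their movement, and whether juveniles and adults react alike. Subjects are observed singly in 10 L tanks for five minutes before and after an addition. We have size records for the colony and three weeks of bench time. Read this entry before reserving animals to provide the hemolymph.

Find out whether one frozen pool can serve the project, since changing donors daily costs animals and entangles donor with date. Wound rinse keeps for about a month frozen, but pure hemolymph may differ, and laboratories disagree about freezing.

1. Pool hemolymph from at least three donors of both sexes, so that every subject receives the same mixture.
2. Freeze single-day portions immediately at −20°C, because the cue reportedly deteriorates within hours.
3. Compare thawed hemolymph, equally concentrated fresh hemolymph and water. This step matters most: without a working fresh control, you cannot blame a failure on freezing.
4. Supply food odor before both observations and require 30 seconds of baseline movement, so that slowing is detectable. Calculate (after − before)/before.
5. Pilot several dilutions, because doses for rinse may not transfer and excess cue can mask storage losses.
6. Adopt frozen stock only if both preparations score comparably and below water. Otherwise, use fresh hemolymph if it works.
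7. Use portions within 3.5 hours of thawing, and continue water controls to reveal any decline.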